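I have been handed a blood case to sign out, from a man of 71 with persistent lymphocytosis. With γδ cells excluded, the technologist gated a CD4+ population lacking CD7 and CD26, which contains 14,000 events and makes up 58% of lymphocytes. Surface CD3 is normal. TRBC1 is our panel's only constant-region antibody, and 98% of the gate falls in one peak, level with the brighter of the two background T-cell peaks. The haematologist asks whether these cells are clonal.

Before I call a clone from TRBC1 alone, I should think about when that goes wrong. The trouble comes with dim subsets lying between the negative and positive peaks. Those are often artefacts, appear in benign blood too, and look misleadingly uniform when gated on TRBC1 itself. I would call such a subset indeterminate and ask for dual TRBC1/TRBC2 staining.

This peak, though, is as bright as the normal TRBC1-positive cells in the same tube. I have no dim events to force into either category. The population was selected by CD4, CD7 and CD26, so its uniformity is a real finding. The background separates properly, and I have far more than the 200 events I need.

The ordinary reading therefore applies, and 98% is well beyond the 85% threshold. I see no reason to restain.

I will report a phenotypically aberrant, TRBC1-restricted CD4+ population comprising 58% of lymphocytes, consistent with a clone. Its size and phenotype raise concern for a neoplasm, which the haematologist will need to classify using morphology and the clinical findings.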